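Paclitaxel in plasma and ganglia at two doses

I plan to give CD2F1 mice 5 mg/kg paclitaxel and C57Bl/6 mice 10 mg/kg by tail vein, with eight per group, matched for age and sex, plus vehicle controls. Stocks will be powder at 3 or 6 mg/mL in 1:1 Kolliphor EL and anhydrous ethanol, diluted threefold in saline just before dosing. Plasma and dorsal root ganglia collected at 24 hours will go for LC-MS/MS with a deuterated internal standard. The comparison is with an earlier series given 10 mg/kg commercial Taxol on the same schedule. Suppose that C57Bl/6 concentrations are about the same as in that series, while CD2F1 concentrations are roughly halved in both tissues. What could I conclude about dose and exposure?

My first thought is whether the home-made formulation delivers the same exposure as Taxol. Paclitaxel can precipitate after dilution, and Kolliphor affects its distribution and clearance by holding it in micelles. However, the 6 mg/mL stock essentially reproduces the commercial composition, and dilution just before dosing leaves little time for precipitation. The two solutions contain 1 and 2 mg/mL, so both strains receive 5 mL/kg and the same amount of vehicle. To explain the CD2F1 result, compounding would have to halve exposure, yet the C57Bl/6 mice show no such loss with the more concentrated solution, which is the likelier one to precipitate. Their agreement also argues against a large analytical shift between series.

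Next I consider strain, since it changes along with dose in the new experiment. Comparing the two new groups alone could not separate those effects. I read your result, though, as each strain being compared with its own earlier values at 10 mg/kg. That holds strain constant, with C57Bl/6 serving as the bridge between series. If the earlier series had no CD2F1 mice, you would need that group before assigning the difference to dose.

Finally, paclitaxel kinetics can be nonlinear, so I would hesitate to extend a single late measurement to the whole concentration curve. Much of that nonlinearity comes from the vehicle, which is constant here, so an approximately proportional fall is credible, provided the low 24-hour plasma values are above the quantification limit.

I would conclude that your preparation gives 24-hour concentrations comparable to commercial Taxol, and that halving the dose in CD2F1 mice roughly halves the concentration in both plasma and ganglia. The ganglion-to-plasma ratio is about unchanged, giving no sign of saturated ganglion retention over this range. This supports approximate dose proportionality at 24 hours, while claims about peak concentration or total exposure would need a time course.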